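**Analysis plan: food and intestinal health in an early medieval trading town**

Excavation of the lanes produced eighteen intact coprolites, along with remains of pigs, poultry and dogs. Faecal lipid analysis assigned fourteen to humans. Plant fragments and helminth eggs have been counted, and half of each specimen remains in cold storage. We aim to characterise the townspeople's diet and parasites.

Because human-type lipids can occur in coprolites dominated by dog DNA, all fourteen attributions will remain provisional, regardless of appearance. We will shotgun sequence interior material to 2–4 million reads, authenticate host reads by length and terminal damage, and report dog and human counts with dog/(dog + human). Blanks, lane sediment and securely attributed specimens will guide interpretation, as no threshold is validated. Human summaries will include only specimens where DNA and lipids agree. Dog-dominated specimens will be reported as conflicting and possibly canine, and those lacking usable DNA as unconfirmed.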